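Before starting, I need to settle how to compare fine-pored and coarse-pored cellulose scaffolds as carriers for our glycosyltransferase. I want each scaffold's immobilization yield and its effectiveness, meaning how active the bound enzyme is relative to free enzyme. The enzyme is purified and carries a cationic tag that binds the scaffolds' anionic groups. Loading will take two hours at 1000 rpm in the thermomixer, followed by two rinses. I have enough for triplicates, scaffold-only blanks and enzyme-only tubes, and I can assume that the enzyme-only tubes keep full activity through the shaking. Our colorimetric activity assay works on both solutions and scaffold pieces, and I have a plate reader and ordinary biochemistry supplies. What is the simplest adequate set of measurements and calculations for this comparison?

The cheapest route would be to measure the activity that disappears from solution, call that bound enzyme, and divide the scaffold's activity by it. That works only if binding is the sole way for activity to disappear. My enzyme-only tubes stay fully active, so I can dismiss damage from time, temperature or the tube wall.

But those tubes contain no solid. A scaffold piece at 1000 rpm is also a paddle, striking the wall and possibly whipping air into the liquid. Unbound enzyme could unfold at those interfaces while my control stays perfect. I would count dead enzyme as bound, overstating yield and understating effectiveness. Since the two scaffolds may tumble and trap air differently, the error need not cancel. This is only a risk, but activity readings alone would not reveal it. My enzyme is purified, so a protein assay would count what remains in solution, active or not.

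Could the cellulose spoil that assay? It might shed fibers or leach something that affects the color, but my scaffold-only blanks should show that. Rinsing could release electrostatically held enzyme, which I account for by keeping the rinses. Slow diffusion through fine pores could lower the measured rate, but that belongs in the effectiveness I want to compare.

So I will load equal scaffold masses in triplicate, alongside the blanks and enzyme-only tubes. I will measure both Bradford protein and activity in the enzyme-only solution, each supernatant and its pooled rinses, then measure initial rates on the rinsed pieces under the same assay conditions.

Bound protein is the amount offered minus the amounts in supernatant and rinses, after blank correction. Yield is bound divided by offered protein. Effectiveness is scaffold activity per milligram bound, divided by the free enzyme's activity per milligram. If the supernatant retains its specific activity, my worry was unfounded. If it does not, I will treat yield as an upper limit, since aggregates could also have left solution. Either way, I will base the comparison on the protein balance.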